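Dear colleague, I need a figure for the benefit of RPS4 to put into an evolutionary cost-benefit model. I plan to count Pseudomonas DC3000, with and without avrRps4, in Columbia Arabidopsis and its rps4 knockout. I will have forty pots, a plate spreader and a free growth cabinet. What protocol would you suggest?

You are valuing a part by what disappears without it, which understates its worth whenever something else takes over. Deleting a yeast mitochondrial fission gene has this problem: nets form and hold protein aggregates in the mother cell, concealing fission's role in retaining them.

In your plants, backup immunity could push the estimated benefit to zero. The knockout can resist normally at 22°C, partly thanks to Columbia's SNC1, but be fully susceptible at 24°C.

Grow and infect at 24°C, and add a 22°C run, because this shift isn't seen in every lab. For each genotype, calculate how far the effector lowers the mean log count, then subtract the knockout's value from wild type's. Enter each estimate with its temperature and accession.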